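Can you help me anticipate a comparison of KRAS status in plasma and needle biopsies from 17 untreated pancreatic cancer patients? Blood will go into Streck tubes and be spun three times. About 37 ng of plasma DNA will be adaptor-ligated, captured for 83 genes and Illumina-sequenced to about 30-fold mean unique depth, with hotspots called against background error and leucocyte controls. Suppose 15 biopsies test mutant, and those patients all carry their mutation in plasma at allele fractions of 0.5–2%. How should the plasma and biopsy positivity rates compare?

Picture a mutant KRAS fragment entering your tube. During the wait, the preservative limits leucocyte lysis that would dilute it, and through three spins it stays in the supernatant. It reaches ligation intact, among roughly 11,000 copies of the locus, of which 55–220 are mutant. Some are lost during ligation and capture, but mutant and normal fragments fare similarly.

Its real obstacle is being read. At 30-fold unique depth, only about 30 of those 11,000 copies are sampled, giving an average of 0.15–0.6 mutant reads. The chance of seeing even one is about 14–45%, and one read is hard to distinguish from error. Two or more appear only about 1–12% of the time, and three in at most about 2%. Background modelling and leucocyte controls cannot recover molecules that were never sequenced.

You should expect biopsy positivity of 15/17 (88%), against probably zero to two plasma positives, although all 15 carry the mutation in plasma. That gap would reflect inadequate depth and say little about tumour shedding. Aim for roughly 2,000–3,000-fold unique depth, giving 10–15 mutant reads at 0.5%, or use KRAS droplet digital PCR. The rates should then nearly match.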